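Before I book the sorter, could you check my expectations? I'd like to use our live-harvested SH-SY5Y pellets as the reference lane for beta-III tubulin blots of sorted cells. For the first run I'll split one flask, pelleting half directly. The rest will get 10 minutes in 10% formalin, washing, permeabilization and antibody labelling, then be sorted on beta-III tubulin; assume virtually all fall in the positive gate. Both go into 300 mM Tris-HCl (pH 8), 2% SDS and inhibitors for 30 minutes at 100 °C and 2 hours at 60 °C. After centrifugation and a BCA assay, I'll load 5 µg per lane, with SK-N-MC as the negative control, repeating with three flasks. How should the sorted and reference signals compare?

The blot reports antibody binding near 50 to 55 kDa per 5 µg of measured protein. Since virtually every cell passes the gate, sorting provides no enrichment, and any difference must come from processing.

Formalin could hide signal by masking epitopes or trapping tubulin in cross-linked material. However, ten minutes is a light fixation, and prolonged heating in concentrated Tris and SDS is well suited to reversing it. Tris scavenges released formaldehyde while SDS solubilises the protein. A general loss in yield is corrected by equal loading, so tubulin would have to be lost selectively to change the comparison. A large selective loss is unlikely under these conditions.

The labelling antibody could add signal, because reduced IgG heavy chain runs almost on top of tubulin. If the blotting secondary recognises the sorting antibody, the sorted lane could show a band even with no tubulin recovered, and unlabelled SK-N-MC would not expose this. The antibody species are not specified, but a blotting primary from a different host with a cross-adsorbed secondary makes this contribution negligible. If the hosts must be the same, a directly conjugated blotting primary avoids it. A secondary-only strip of sorted lysate checks for it.

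The BCA assay also responds to any albumin or serum carried over from staining or collection, which would cause underloading of cell protein. A protein-free wash before lysis makes this minor. Interference from Tris is shared by both samples and is handled by dilution and buffer-matched standards.

The sorted and reference lanes should therefore give bands at the same position and of roughly equal intensity, with the sorted band perhaps slightly weaker and SK-N-MC faint or blank. Provided the blot detection does not recognise the sorting antibodies, the live-harvested pellets are a reasonable reference, and the split-flask run is the right way to confirm it.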